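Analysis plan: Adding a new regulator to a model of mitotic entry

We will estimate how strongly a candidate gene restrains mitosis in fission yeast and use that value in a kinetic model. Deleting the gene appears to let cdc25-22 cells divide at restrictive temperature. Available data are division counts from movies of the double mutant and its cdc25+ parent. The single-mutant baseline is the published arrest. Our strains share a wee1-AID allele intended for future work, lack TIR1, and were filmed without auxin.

The degron sits on Wee1, the kinase that Cdc25 opposes. Tagging alone can reduce abundance, sometimes about tenfold, and a reduction that the parent survives could release the cdc25-22 arrest. Fitting the present data would assign any such release to the candidate gene. Whether this particular tag matters is unknown, so fitting will follow these steps.

1. We will film the wild type, both single mutants, and the double mutant with and without the tag, beginning with tagged cdc25-22 and the untagged double mutant.
2. We will compare uninduced Wee1 levels at matched cell cycle stages using an antibody against Wee1, because an anti-tag antibody would miss the reference.
3. Within each background, we will subtract the dividing fraction of cdc25-22 from that of the double mutant, estimating uncertainty from independent cultures.

The untagged difference will constrain the new parameter. Rescue by the tag alone, or rescue requiring both changes, will be modeled with a separate Wee1 dosage term, provided that restoring normal expression reverses it. If levels and phenotypes match across backgrounds, we will use the existing movies as well.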